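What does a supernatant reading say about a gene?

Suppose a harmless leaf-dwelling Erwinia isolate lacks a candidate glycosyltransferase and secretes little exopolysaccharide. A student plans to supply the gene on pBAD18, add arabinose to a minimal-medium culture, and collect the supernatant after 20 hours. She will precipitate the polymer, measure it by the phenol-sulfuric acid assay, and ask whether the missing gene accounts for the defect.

A hasty verdict would take a low induced reading to mean the wrong gene, although the right gene can give that reading too.

Start with what accumulates. Ignoring degradation, polymer at harvest is the sum, over all time intervals, of cell density × secretion rate per cell × interval length. A low total can therefore reflect fewer cells along the way or less secretion by each.

The usual test assumes that no arabinose means no function, and that adding it can only help. Both assumptions fail for Erwinia amylovora EAMY_2231, the one established case, measured at a fixed time in minimal medium. Uninduced plasmid restores wild-type output, presumably because the promoter leaks. Induction leaves output near the mutant's and lowers the wild type's about as far. Excess enzyme might reduce the secretion rate, or delayed growth might reduce the density term. The design for a new gene follows without settling which.

First, either expression level could be the one that works, so test both zero and 0.2% (w/v) arabinose. Omit glucose, which represses the promoter.

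Second, only a strain without the gene is sure to lack its activity, so make the empty-vector mutant the negative control in each condition.

Third, poor induced rescue is ambiguous, so follow it by growing wild type with gene or empty vector under both conditions. Measure growth and polymer divided by cell density. If either is lower with the induced gene than with induced vector, the failed rescue cannot reject the gene. This establishes harm and leaves its cause open.

Fourth, some traits need induction, so score every phenotype both ways.

Finally, two failures leave other expression levels untested, and call for intermediate doses or the native promoter. Reproducible rescue in either condition answers the question. If polymer returns only without arabinose, the student should accept complementation and omit arabinose from this assay.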